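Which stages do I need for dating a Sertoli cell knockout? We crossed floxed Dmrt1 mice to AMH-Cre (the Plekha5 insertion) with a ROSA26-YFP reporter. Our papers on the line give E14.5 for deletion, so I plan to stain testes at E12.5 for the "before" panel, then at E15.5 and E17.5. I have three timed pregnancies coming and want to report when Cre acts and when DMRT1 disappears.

Best answer: Move your series earlier. This driver can label essentially all Sertoli cells by E12.5, with the target protein going about a day later, so your design could miss both transitions. A published date only shows that deletion had happened by then.

Stain one E12.5 litter first. If labeling is complete, collect E11.5 and sex those embryos by PCR, since cords have not formed. Use the third litter at E13.5, and add E14.5 when you can to confirm loss or catch lingering protein. Include Cre-positive reporter embryos with wild-type Dmrt1.

Identify Sertoli cells by GATA4 and cord position, excluding the PAX8-positive rete. For each embryo, score the fraction that are YFP-positive, then the fraction of YFP-positive cells lacking DMRT1. Protein outlasts excision, so confirm deletion by PCR on sorted fetal YFP-positive cells.

Report each transition as an interval between stages. Results differ between labs, and E11.5 is not a proven negative, so check it in your colony. If your earliest stage is fully labeled, write "by that stage."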